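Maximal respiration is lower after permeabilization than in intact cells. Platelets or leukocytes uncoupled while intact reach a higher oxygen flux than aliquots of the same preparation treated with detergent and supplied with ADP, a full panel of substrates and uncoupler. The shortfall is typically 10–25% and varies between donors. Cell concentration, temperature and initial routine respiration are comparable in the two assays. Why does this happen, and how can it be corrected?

Something added in the permeabilized assay is probably suppressing respiration, since saturating substrates should at least match the intact rate. The main suspects are excess detergent, an inhibitory substrate and too much uncoupler.

Check detergent first by adding 10 µM cytochrome c after ADP. A rise above roughly 10 to 15% suggests outer membrane damage. Titrate digitonin with succinate, rotenone and ADP present, and use the lowest dose giving maximal flux, keeping the dose per cell constant.

If that test is normal and your panel includes octanoylcarnitine near 0.5 mM, check that next, because it can lower uncoupled flux in permeabilized human platelets and mononuclear cells. It may not explain the whole gap, and other acylcarnitines need their own test. Bring two chambers to an uncoupled plateau on pyruvate, malate, glutamate and succinate, then add the acylcarnitine to one and vehicle to the other. If it lowers flux more than vehicle does, read capacity without it and measure fat oxidation in a parallel, coupled run with ADP and 0.1 mM malate.

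Uncoupler needs its own titration in each assay, because the optimum depends on medium and protein binding. Add it last, in 0.25 to 0.5 µM steps, which also limits decline from prolonged exposure.

If the gap remains, run both assays in the same medium, such as MiR05, with matched timing and antimycin A background correction. Failing that, report the intact maximum as cellular capacity and use permeabilized cells to compare pathways. The donor variation makes a fixed correction factor unreliable.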